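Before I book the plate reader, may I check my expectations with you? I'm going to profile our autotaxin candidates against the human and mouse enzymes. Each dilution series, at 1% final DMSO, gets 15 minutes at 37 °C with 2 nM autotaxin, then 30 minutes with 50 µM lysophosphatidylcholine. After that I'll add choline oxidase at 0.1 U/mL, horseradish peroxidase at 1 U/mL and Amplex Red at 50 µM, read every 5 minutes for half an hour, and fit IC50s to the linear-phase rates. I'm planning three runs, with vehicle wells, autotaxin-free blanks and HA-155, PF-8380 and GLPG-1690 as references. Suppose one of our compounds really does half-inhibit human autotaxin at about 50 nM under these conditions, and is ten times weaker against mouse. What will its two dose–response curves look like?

I first wonder about the choline made before detection starts, since nothing stops autotaxin. At roughly 0.1 µM per minute, I'd have a few micromolar waiting, which choline oxidase would clear over tens of minutes. Early slopes therefore mix stored and newly made choline. Both scale with autotaxin activity, though, so a common fitting window preserves fractional inhibition, and 50 µM Amplex Red is ample.

Next I consider what else the compound touches. Plastic and lysophosphatidylcholine micelles can sequester lipophilic inhibitors, but your stated potency already includes those losses. DMSO is matched, and 2 nM enzyme binds too little compound to distort a 50 nM midpoint.

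Could it inhibit the coupling enzymes or quench resorufin? That would pull the two curves together, but it would need substantial interference below about a micromolar, which nothing here suggests. Autotaxin-free blanks wouldn't reveal it, although a choline-spiked well would. They do correct for background Amplex Red oxidation.

I expect two roughly parallel sigmoids falling from 100% towards blank, with midpoints near 50 nM for human and 500 nM for mouse, one log unit apart. At 500 nM, roughly 10% and 50% activity should remain. I'd span about 1 nM to 30 µM.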